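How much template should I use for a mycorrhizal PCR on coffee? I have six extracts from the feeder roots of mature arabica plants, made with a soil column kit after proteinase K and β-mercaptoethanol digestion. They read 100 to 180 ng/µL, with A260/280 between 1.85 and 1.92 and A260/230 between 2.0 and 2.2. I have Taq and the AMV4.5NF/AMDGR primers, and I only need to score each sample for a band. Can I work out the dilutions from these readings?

Most people would check the ratios, dilute from the measured concentration and run the standard reaction, and that is right for your samples.

Absorbance becomes a poor guide when coffee extracts carry over ultraviolet-absorbing root compounds. The ratios can then sink to around 1.1 and 0.3, the concentration is overstated, and people discard kit extracts that would have amplified. Your ratios are both in the normal range for clean DNA, so there is no sign of that carryover. Take the readings as ordinary working estimates and carry on.

1. Divide each concentration by 20 to get the dilution factor for 20 ng/µL. Yours run from fivefold to ninefold. For a tube at 140 ng/µL, mix 5 µL of extract with 30 µL of nuclease-free water.
2. Prepare 25 µL Taq reactions containing 1 µM of each primer and 2 µL of diluted DNA. That supplies about 40 ng of total DNA, much of it from the plant, which is normally ample for a short, multicopy fungal target.
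3. Include a no-template control to reveal contamination, and a known positive if you have one.
4. After the initial denaturation your enzyme requires, run 35 cycles of 45 seconds at 95 °C, 45 seconds at 58 °C and 60 seconds at 72 °C.
5. Run the products on agarose beside a ladder. Score a distinct band near 300 bp as positive, provided the no-template lane is blank. A faint product far below that size is probably primer dimer.
6. Follow up any empty sample lane in the normal way, by trying more and less template and spiking a reaction with DNA you know amplifies. This separates inhibition from a shortage of target.

Nothing you describe calls for further cleanup. If you later need to confirm that a band comes from an arbuscular mycorrhizal fungus, have it sequenced.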